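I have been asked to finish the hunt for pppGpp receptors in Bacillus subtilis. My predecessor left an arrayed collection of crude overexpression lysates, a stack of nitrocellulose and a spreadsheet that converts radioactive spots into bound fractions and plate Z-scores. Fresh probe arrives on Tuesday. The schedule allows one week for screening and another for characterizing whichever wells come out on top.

These lysates are crude, so they contain GTP-binding proteins that also catch pppGpp and could obscure a selective receptor. If I save competition for week two, I will never retest what week one missed.

I will therefore assay every well both without competitor and with 100 µM unlabeled GTP to quiet those shared sites. Scoring each plate and condition separately, I will pursue Z above 2.5 in either, since GTP also erases real dual binders. The benefit has little validation, so I will check newcomers against raw fractions and purified-protein binding curves.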